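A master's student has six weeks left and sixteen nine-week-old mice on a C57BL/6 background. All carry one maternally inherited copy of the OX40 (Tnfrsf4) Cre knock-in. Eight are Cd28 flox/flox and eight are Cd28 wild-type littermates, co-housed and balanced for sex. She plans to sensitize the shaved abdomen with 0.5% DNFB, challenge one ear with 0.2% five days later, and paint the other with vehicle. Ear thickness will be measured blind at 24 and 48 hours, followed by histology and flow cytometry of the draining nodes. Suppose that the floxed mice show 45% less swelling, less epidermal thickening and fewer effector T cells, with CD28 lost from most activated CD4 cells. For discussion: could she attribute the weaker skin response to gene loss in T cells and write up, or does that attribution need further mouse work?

My first concern is the driver itself. The knock-in disrupts one copy of OX40, a costimulatory receptor, and Cre can burden cells, so either could weaken the response. But both groups carry one copy, which means neither explains the difference. Littermates, shared cages, balanced sexes and blind measurement deal with the other ordinary explanations, and the vehicle ear controls for the solvent.

Next I consider how far deletion extends. If it were too early or too broad, I might be looking at a whole-body knockout. The germline concern with this driver chiefly involves paternal transmission, and these mice inherited it from their mothers. If deletion were too late or too sparse, CD28 would finish its work and I would expect little phenotype. Here it is lost from most activated CD4 cells and the response is reduced, so deletion appears sufficient. Could another lineage be responsible? OX40 is not absolutely confined to T cells, but a competing explanation needs a cell that both expresses Cre and depends on CD28 in this response. With fewer effector T cells in a five-day, T cell dependent model, I see no persuasive candidate.

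Regulatory T cells also express OX40, so deletion can weaken suppression as well as effector function. Weaker suppression should increase swelling, however, and she would be seeing 45% less. It might mask part of the effect, and it would still be gene loss in T cells. Likewise, CD8 cells contribute heavily to DNFB responses and some may delete, which limits a claim about CD4 cells alone but leaves the broader attribution intact.

That leaves the floxed allele having an effect without Cre. Nothing stated suggests one, and the observed protein loss is what the intended recombination predicts. I don't think that bare possibility warrants another cohort, particularly when breeding age-matched mice would take longer than her six weeks. Swelling, histology and node cellular responses would all agree.

I am confident that, with those results, she can write up without further mouse work, concluding that Cd28 deletion in OX40-expressing T cells and their descendants reduces DNFB contact hypersensitivity.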